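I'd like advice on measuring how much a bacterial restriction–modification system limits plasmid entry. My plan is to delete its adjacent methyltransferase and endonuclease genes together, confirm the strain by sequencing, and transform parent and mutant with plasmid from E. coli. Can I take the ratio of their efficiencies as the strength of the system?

Transformant counts reflect every barrier active in the recipient. Removing a methyltransferase can unsilence a methylation-dependent nuclease without any further mutation, so a small gain could conceal strong restriction.

Delete just the endonuclease, then divide mutant by parent efficiency using E. coli plasmid with unprotected sites. Before trusting the double deletion, give it equal amounts of plasmid from itself, the parent and E. coli. If its own clearly beats the parent's, test whether restoring the methyltransferase improves transformation over an empty vector, and take your estimate from the endonuclease-only strain.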